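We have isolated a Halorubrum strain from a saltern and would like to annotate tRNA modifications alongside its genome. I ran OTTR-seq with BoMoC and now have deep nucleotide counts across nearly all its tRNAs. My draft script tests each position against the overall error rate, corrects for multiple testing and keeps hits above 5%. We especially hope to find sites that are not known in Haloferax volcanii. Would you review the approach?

Many of your apparent new sites would probably be G/C noise. Unmodified G and C frequently misread at more than 5%. Replacing the overall error rate with four base-specific backgrounds is insufficient, because deep sequencing still makes the noisy end of each distribution significant.

The essential edit is to **demand more than 10% at reference G or C, and more than 5% at A or U**.

Have the script discard precursors and compute k/n, the non-reference count over coverage. For each base, assign t the 75th percentile of those fractions. Obtain p from BetaCDF(t; k + 1, n − k + 1), then adjust by Benjamini–Hochberg. Among sites with adjusted p < 0.05, label those meeting the rate requirement high-confidence and the rest moderate-confidence. Filter out recurring artifacts around strong sites and short repeats, learning their patterns from mapped tRNAs.

Treat both percentages as provisional, and compare them with log-scale background plots. Verify that m¹G37 and m¹I57 appear. For borderline candidates, compare the mix of substituted bases with that of known Haloferax modifications sequenced the same way.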